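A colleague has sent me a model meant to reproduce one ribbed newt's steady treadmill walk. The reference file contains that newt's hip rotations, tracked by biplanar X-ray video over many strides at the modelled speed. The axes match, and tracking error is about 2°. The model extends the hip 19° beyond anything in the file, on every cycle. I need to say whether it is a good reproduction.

Where did the reference poses come from? Had they come from a handful of dissected joints, I would hesitate to reject anything over 19°, because individual differences and gentle loading can leave real walking outside a cadaver range. But these were recorded during walking, in the very animal and at the very speed being modelled. I already have the right standard, and an ordinary validation will do.

I will align the cycles at foot contact, rescale them to percent of stride, and plot all three simulated rotations over the recorded means and spreads. At each phase I will calculate the orientation error, arccos((trace(AᵀB) − 1)/2), with A and B the simulated and recorded rotation matrices. Then I will set that beside tracking error and stride-to-stride scatter.

The peak is already outside every recorded stride by many times the measurement error. I will report that the model fails to reproduce this walk, point out the phases responsible, and ask for a refit. There are no grounds for enlarging the acceptable range.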